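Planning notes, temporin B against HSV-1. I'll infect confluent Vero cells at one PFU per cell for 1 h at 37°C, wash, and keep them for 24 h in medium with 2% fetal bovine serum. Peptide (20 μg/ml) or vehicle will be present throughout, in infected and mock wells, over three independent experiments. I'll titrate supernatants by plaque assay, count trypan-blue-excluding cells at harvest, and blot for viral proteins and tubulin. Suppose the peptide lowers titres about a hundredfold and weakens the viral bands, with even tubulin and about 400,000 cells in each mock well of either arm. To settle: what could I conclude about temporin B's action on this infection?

Let's follow the virus from inoculum to plaque. It first spends an hour with a membrane-active peptide, so some particles could lose their envelopes or fail to attach, and we would wash those away. Whatever enters then needs healthy cells, which raises the worry that temporin B simply damages the host. To explain a hundredfold drop, it would have to kill or disable most of the monolayer. Yet we have about 400,000 dye-excluding cells in both mock arms after the same exposure, and confluent cells in 2% serum divide little anyway. Even tubulin adds less if we load equal protein, but the counts stand on their own. Subtle metabolic stress could escape trypan blue, though it is an unlikely source of a 99% loss.

Next, the virus makes proteins and progeny. Some progeny stay with the cells and never reach our sample, while the rest sit in peptide-containing medium, where they could be inactivated. Could the whole effect arise after release? The weaker viral bands argue against that, since they show less viral protein in the cells themselves. Still, one PFU per cell initially infects only about 63% of cells, so reduced secondary spread could contribute to those bands.

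Finally, peptide travels with the supernatant into the plaque assay. At the roughly hundredfold or greater dilutions we would probably count, it falls to 0.2 μg/ml or less, so carryover is unlikely to matter.

We could therefore conclude that temporin B at 20 μg/ml inhibits HSV-1 infection in Vero cells, lowering extracellular infectious yield about a hundredfold and reducing viral protein accumulation without appreciable cell loss. Because it is present throughout, we could not assign the effect to virion damage, entry or a later step. Preincubating virus with peptide and diluting before infection, alongside adding peptide only after entry, would begin to separate those.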